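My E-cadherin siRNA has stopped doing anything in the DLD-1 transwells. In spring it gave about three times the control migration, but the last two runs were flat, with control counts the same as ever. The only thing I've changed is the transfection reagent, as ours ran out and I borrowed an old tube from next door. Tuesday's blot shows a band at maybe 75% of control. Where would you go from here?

I'd replace the borrowed reagent with a fresh tube of your original one. A band at 75% of control means only about 25% knockdown, which is unlikely to change migration, and your steady control counts suggest the transwells are fine. The old tube may have deteriorated or, if it's a different product, need different conditions.

Before using more inserts, run a small transfection comparing fresh and borrowed reagent, each with scrambled and E-cadherin siRNA. Use your spring conditions and blot at 48 and 72 hours. If you have to change products, start with RNAiMAX, 10 to 25 nM siRNA and about 5 to 7.5 µL per well of a six-well plate. Reverse transfection is worth trying, as DLD-1 cells are harder to reach once they form tight islands.

Include a proven siRNA against another gene. If that works with fresh reagent while E-cadherin stays high, your siRNA stock has probably degraded, so use an untouched aliquot or reorder. If neither works, test for mycoplasma and thaw cells close to the spring passage.

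Go back to the transwells once the band is down to about 20 to 30% of control, and save a pellet from each seeding suspension so that every migration result has its own blot.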